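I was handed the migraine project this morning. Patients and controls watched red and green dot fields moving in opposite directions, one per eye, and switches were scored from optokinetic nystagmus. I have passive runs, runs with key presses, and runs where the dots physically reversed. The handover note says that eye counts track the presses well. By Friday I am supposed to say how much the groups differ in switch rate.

Simply subtracting the group means would probably give me too small a difference. If the scorer invents a few switches every minute and drops a fixed share of real ones, slow people read high and fast people read low, while the correlation stays excellent. Catching three quarters of switches would cost me a quarter of the gap.

So I need the line M = hT + f, with eye rate M plotted against reported rate T. I'll count only reported changes between different exclusive percepts. Pressing errors could flatten the slope, so I'll check it against the physical reversals.

Do patients blink more or lose tracking? I'll compare that, along with h and f. With matching errors, I divide the gap by h. With unequal errors, the bias could go either way, and each group gets its own (M − f)/h.

I'm tempted to shorten the filter, but first I should see whether misses really cluster among closely spaced switches.

Friday's table will show raw and corrected values, bootstrapping people through both stages. This model has little evidence behind it, so I'll test it on held-out participants and note that passive viewing might change the coefficients.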